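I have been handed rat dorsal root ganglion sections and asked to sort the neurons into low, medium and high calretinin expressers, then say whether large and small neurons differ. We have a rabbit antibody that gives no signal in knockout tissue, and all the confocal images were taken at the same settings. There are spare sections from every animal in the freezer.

My knockout control establishes specificity, but large neurons could still look dim because this antibody detects their calretinin poorly. That would scramble even the ranks, in every rat. Before grouping anything, I will co-stain the spare sections with an antibody from another host, preferably against another epitope. I will measure both signals within independently drawn masks, assign thirds separately and cross-tabulate them by soma size. I will accept a size effect if both antibodies show it and their disagreement is small beside it. Otherwise, I can only report labeling intensity.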